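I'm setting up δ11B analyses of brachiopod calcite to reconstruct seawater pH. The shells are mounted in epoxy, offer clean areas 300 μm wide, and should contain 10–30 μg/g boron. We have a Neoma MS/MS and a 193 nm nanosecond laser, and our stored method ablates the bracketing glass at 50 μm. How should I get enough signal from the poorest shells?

Whatever you do to gain signal, watch whether it happens to the standard too. Bracketing assumes that both measurements are distorted equally. Alter the conditions for only one, and the difference gets reported as sample composition.

With so much clean shell available, the easy move is to widen the sample spot and leave the stored glass setting alone. Plasma-loading models say that this would lower δ11B, but on your instrument it raises it. Coarser aerosol is a possible, untested explanation. Your boron-poor shells would then appear to record a higher pH than they should.

So pick one diameter for shells and glass together. On the poorest shell, look for about 40 mV of 11B on 10^11 Ω amplifiers, which typically gives precision better than 1‰. Start within 50–80 μm at 4.5 J/cm² and 12 Hz. Edit the glass method so that its diameter is within 10 μm of the shells', with identical fluence, repetition rate and mode, and confirm accuracy on a calcite secondary standard. If the calcite ablates faster, don't narrow its beam to compensate. It is diameter that needs matching here, even when the ablated masses differ.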